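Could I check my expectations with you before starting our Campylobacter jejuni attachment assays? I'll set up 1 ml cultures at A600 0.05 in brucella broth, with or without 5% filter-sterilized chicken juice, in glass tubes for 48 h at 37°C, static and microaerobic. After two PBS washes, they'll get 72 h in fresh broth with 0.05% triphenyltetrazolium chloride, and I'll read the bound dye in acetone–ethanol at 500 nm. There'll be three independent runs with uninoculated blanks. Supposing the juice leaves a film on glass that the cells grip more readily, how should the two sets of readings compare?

Besides coating the glass, juice adds nutrients, so the supplemented tubes could simply contain more bacteria. However, brucella broth is already rich, and static microaerobic cultures are likely to be constrained by oxygen supply and to have plateaued by 48 h. A 5% supplement would need to raise the yield about as much as it raises the dye signal, whereas only a small change is likely. Unattached cells are also washed away, and both sets develop their colour in the same fresh broth. Viable counts from the 48 h cultures would check this.

The film is another difference, and a plain broth blank would not cancel any colour it produced. But the tetrazolium stays colourless unless reduced, and a washed, cell-free film has little reducing capacity. Uninoculated tubes with 5% juice should therefore read close to those with broth alone.

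If cells grip the film more readily, the juice tubes should show more red deposit and a higher blank-corrected A500 than the broth-only tubes, with both above their blanks. The difference reflects more viable attached cells, although the 72 h development step means that its size need not be proportional to the number originally attached.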